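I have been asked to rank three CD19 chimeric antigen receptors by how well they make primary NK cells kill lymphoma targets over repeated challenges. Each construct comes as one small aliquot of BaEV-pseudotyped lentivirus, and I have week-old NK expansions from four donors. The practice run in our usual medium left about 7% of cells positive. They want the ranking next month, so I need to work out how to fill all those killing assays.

The ranking depends on having enough modified cells, and extra vector buys little because ordinary medium is too thin for efficient transduction. I will add methylcellulose to bring the final mixture, including cells and vector, to 3 centipoise, checked by viscometer at 37°C, and wash after 24 hours. NK cells carry abundant BaEV receptors, so I can hope for roughly fivefold more positives without impaired viability or killing. Going thicker loses benefit, and commercial enhancers add nothing. The evidence is limited, so I will first check against unthickened wells on day nine.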